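Anyone transfecting human cells would assume that a moderate promoter is a safe choice. Yet I read that a reporter meant to be destroyed unless an RNA protects it glows without that RNA under the moderate EFS promoter. Synthesis probably outruns disposal, and the contrast collapses.

Microscopists meet something similar in Dictyostelium amoebae. A protein that normally visits the centrosome briefly can seem to live there when a tagged version is overproduced. In both cases, an unnatural amount erases the distinction being measured.

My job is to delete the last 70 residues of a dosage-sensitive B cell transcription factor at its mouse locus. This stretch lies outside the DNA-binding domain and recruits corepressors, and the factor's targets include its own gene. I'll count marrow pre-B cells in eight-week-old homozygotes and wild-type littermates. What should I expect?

I am adding no promoter, but I may be removing a brake on the native one. The truncated factor would then be my overproduced reporter, and the gap between genotypes my shrinking contrast. The pattern is shared, though the mechanism needn't be. Such deletions can raise protein two- to threefold, probably through lost self-repression. If mine does, I expect a milder loss of pre-B cells than normal dosage would give, even if the loss looks convincing.

I can't swap promoters, so I'll change copy number. From the outset I'll cross deletion heterozygotes with null heterozygotes, making a quarter of the pups deletion-over-null, and breed homozygotes in parallel. After intracellular staining of stage-matched cells for a retained region, I'll phenotype both and let the genotype nearer wild-type protein carry the main comparison.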